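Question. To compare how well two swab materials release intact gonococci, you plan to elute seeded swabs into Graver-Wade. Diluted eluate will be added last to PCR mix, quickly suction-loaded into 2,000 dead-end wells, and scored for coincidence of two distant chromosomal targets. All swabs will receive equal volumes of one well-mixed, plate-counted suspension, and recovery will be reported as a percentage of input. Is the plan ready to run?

Model answer. Unequal seeding would ordinarily be the chief objection, but every swab gets the same dose from one suspension.

The weakness is that something is counted as whole only after it has been bathed, in bulk, in the assay's chemicals. Whatever they dissolve at that stage is dealt out in pieces, and the loss gets charged to the process under study.

In this plan the swab takes the blame for the PCR mix, which lyses gonococci. A cell successfully eluted can burst in the tube and appear as unrelated single positives. Since the input comes from plates, it suffers no matching loss. Recovery is likely to read low, by an unknown amount, and a good swab could be rejected.

The plan is therefore not ready. Adding eluate last and moving quickly leaves the harmful step in place, only briefer. Load 2.5 µL of eluate by itself, diluted in Graver-Wade to roughly 250 colony-forming units, so that each cell has a well to retain its DNA. Only then introduce 8 µL of mix containing 5 µL of 2x master mix, followed immediately by oil.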